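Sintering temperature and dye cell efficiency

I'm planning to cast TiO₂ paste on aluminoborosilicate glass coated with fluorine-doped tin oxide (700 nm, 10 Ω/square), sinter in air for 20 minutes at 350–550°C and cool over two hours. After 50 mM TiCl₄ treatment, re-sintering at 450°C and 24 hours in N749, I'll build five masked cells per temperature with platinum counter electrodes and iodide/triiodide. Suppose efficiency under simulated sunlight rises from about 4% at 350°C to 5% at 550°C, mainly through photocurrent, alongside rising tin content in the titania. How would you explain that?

Follow the charge from the dye outward. Light absorption depends on clean, accessible titania, and firing at 350°C can leave binder that obstructs both particle contact and the TiCl₄ coating. Your 450°C refiring should remove much of that residue and narrow the differences, but 550°C still builds better necks between particles, so fewer injected electrons are lost to triiodide before collection.

The electrons then cross the tin oxide, whose resistance could change on firing. However, this coating generally tolerates 20 minutes at these temperatures. In a small cell, even doubled resistance would mainly reduce fill factor, and any heat damage would penalise the hotter group. It is an unlikely source of roughly 25% more current, as a sheet-resistance check should confirm.

Tin leaving that coating probably stays mostly near the interface. It could affect the contact, but both migration and necking increase with temperature, so their rising together does not show that tin helps.

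I would attribute the gain to a better-sintered titania network with improved electron collection, and possibly better dye loading. Treat the tin as an accompanying change unless adding it at a fixed firing temperature reproduces the gain. Dye desorption and impedance measurements would separate loading from collection.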